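When you measure bacterial density or fluorescence against distance from an agarose plug, a non-swimming mutant looks like the natural baseline. It cannot chase the attractant, so you might expect it to lie evenly right up to the edge. Instead, non-swimming Escherichia coli ∆fliC cells are absent from the zone next to the plug. This happens with pHluorin-expressing cells in motility buffer, in a serine chemotaxis assay using a 5 µl, 2% agarose plug in a chamber 0.17 mm deep. The cells are added after the plug has dried for 5 minutes, and the gap is there about 20 minutes later.

The gap comes with the loss of swimming, rather than the loss of attraction to serine. A possible explanation is a stagnant liquid layer around the gel that non-swimmers fail to cross, but this isn't proven, and a thin agarose skirt could instead keep settling cells out of the imaged plane. Either way, don't read the empty zone as repulsion. Dividing by the non-swimmer density there inflates apparent attraction, and fluorescence from a zone without cells says nothing about their pH or other physiology.

Swimming controls work in this assay. Wild-type MG1655 accumulates strongly at a plug containing 100 µM serine, whereas the same strain at a buffer-only plug does not. Nor does a ∆tsr mutant, which swims but cannot sense serine, accumulate at a serine plug. Use these two controls, with the strain background matched to your test cells. Non-swimmers can still serve as a control for the effects of serine metabolism at distances where they are present.

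Don't assume that the gap has the same width in every setup. Its occurrence isn't established with other gels, chamber depths, loading methods or much longer incubations, or with paralysed mutants, dead cells, other species or beads. Don't assume that any of these gives an even distribution.

To check your own setup, load non-swimmers and their swimming parent around separate buffer-only plugs. Image the edge immediately and at 20 minutes, focusing from floor to ceiling to find both the true gel boundary and any cells outside your usual focal plane. If there is a gap, measure its width and exclude the empty zone from fluorescence ratios.

When you choose the baseline for accumulation near the plug, use cells that swim but are not attracted to it.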